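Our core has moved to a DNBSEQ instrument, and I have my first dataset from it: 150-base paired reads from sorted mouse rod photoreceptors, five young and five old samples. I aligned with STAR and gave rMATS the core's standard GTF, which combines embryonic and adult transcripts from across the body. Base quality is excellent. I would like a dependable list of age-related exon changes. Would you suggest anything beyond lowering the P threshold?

I would check that rods actually make both alternatives in every reported event. Whatever the sequencer, rMATS draws its templates from the GTF, and yours contains many transcripts foreign to rods. These can swell the list with a mixture of genuine changes and nonexistent structures. Some of the latter survive stringent thresholds, because the test only asks whether counts change.

First, make a second GTF of isoforms with support at either age, keeping weakly expressed ones, and run it on your present STAR alignments. Realigning would change the mapping too. Pair up events by coordinates, even where the paths trade labels, and note those appearing only with the core's file. They need inspection, and many may be worth keeping.

Next comes the step that matters most. Match each complete path to rod long reads if you can. If you cannot, merge young and old reads and look for split reads on each defining junction, including both sides of an included exon.

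Finally, tabulate the unsupported proportion per GTF as you raise the read minimum. This is an unvalidated screen, so back key findings with RT-PCR.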